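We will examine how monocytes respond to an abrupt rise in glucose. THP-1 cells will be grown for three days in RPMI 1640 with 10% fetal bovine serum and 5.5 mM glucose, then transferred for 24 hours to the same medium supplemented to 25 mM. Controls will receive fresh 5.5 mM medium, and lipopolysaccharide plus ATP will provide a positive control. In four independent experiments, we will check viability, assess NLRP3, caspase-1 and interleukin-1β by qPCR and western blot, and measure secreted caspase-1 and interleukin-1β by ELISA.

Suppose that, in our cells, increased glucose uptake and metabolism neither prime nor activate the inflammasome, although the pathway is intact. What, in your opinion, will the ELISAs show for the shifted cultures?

Your shifted cultures differ from the controls in osmolarity as well as in available fuel. Adding 19.5 mM glucose adds about 20 mOsm/kg, and fresh low-glucose medium does not cancel that. Hypertonic stress can promote inflammasome activity without any glucose metabolism, so it could in principle produce a signal under your assumption. However, this is only a rise of about 7%, which cells readily accommodate by regulating their volume. Clear hypertonic activation generally involves increases several times larger, roughly 100 mOsm/kg or more, usually in primed cells. Your undifferentiated, unprimed THP-1 cells contain little pro-interleukin-1β, so this mild change would have to supply both priming and activation. I think that is unlikely. Caspase-1 release need not depend on the same priming, but it still requires a trigger or cell damage.

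The other difference is that controls could run short of glucose, altering survival and background release. At ordinary densities, I would roughly expect them to consume a few millimolar in 24 hours, so fresh 5.5 mM medium should last unless the cultures are crowded. Both arms share the preceding three days and the medium change, and your viability measurements should reveal any death substantial enough to spill procaspase-1 into the supernatant.

I expect the shifted cultures to look essentially like the 5.5 mM controls in both ELISAs. Interleukin-1β should be low or near the detection limit, and caspase-1 should remain at its basal level, while lipopolysaccharide plus ATP should raise both. That would support the conclusion that this 24-hour glucose shift does not trigger inflammasome-dependent secretion in your cells. An arm with 5.5 mM glucose plus 19.5 mM mannitol would help you interpret an unexpected increase, but its absence does not change the predicted result.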